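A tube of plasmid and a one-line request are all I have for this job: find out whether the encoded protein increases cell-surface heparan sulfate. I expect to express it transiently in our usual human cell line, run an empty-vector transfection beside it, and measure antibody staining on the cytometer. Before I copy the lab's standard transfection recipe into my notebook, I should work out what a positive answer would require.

It would require staining above normal, and beating mock does not always show that. Polyethylenimine (PEI) transfection pulls surface heparan sulfate staining down in HEK293T cells. If I used PEI and my protein simply resisted its effect, I would get a convincing difference from mock and draw the wrong conclusion. Adding a related protein as a control would not rescue me, since it could sit just as low.

So I will use Lipofectamine for both test and mock. An untreated well will show whether delivery moves the baseline in our line, and I expect it to match mock. Separate samples will tell me whether the protein is expressed.

The staining is straightforward. Cells go into PBS with 1% BSA, receive 10E4 at 10 μg/mL for 30 minutes at 4 °C, and then get FITC anti-mouse IgM. I will include secondary-only controls and acquire at least 20,000 viable cells each.

I will order Lipofectamine today and answer yes only if the increase appears in that PEI-free experiment.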